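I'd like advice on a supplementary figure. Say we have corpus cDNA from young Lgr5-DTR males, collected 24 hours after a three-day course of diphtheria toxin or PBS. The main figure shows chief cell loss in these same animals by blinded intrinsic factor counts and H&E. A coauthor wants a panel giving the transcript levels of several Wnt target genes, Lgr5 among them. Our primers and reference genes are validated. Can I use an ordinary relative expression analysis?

Yes, the ordinary analysis is right. Lgr5 qPCR causes trouble in this model when it is asked to decide whether ablation happened, because in some labs the transcript holds steady although chief cells are lost. Your sections have already answered that question for these very mice. This panel asks only how much transcript the tissue contains.

Average the technical replicates, then subtract each animal's mean reference Ct from its target Ct to obtain ΔCt. Subtract the PBS group's average ΔCt, and convert the result to a fold change with 2^(−ΔΔCt). Do the statistics on ΔCt, treating mice as the replicates and allowing for the number of genes tested. Show one point per animal, with the group estimate and its confidence interval.

Handle Lgr5 exactly as you do the other targets, and keep every mouse in the panel whether its value is lower, level or higher. Label the axis "Relative mRNA in whole corpus" and report the values you get.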